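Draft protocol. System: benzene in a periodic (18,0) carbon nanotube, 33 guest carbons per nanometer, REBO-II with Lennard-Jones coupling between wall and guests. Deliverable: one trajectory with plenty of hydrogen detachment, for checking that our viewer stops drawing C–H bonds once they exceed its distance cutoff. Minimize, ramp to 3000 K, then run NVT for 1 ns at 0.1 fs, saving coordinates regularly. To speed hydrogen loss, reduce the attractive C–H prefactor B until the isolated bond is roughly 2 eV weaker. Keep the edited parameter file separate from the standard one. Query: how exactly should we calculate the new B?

The trajectory only has to show C–H distances crossing a drawing threshold, so unrealistic chemistry matters only if it hides those events. A released hydrogen can return to a guest, attach to the wall or pair into H2. The edited B applies to wall carbons too, so the tube gains no advantage as a trap, while the unchanged H–H bond makes H2 a favorable destination. That helps hydrogen stay detached. The loading of 5.5 benzenes per nanometer is roughly liquidlike and leaves room for separation, and 0.1 fs is adequate at 3000 K.

For the calculation, the bond energy is E(r) = f(r)[(1 + Q/r)A exp(−αr) − bB exp(−βr)], where f is the cutoff function and b is the bond order, taken as one for the bare pair. Scaling B by the desired ratio of well depths would overshoot, because the attraction is considerably larger than the net binding. The bond also lengthens as B falls, so the minimum must be found again for each trial value.

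The standard parameters, with B near 32.36 eV, give a well about 4.5 eV deep at 1.09 Å, comprising roughly 6.8 eV of attraction and 2.25 eV of repulsion. Replace B with sB, minimize E over r, and bisect on s until the minimum lies 2 eV higher. This gives s near 0.68 and a bond length near 1.22 Å, still below the start of the switching region at 1.3 Å. Bonds in benzene will weaken by a somewhat different amount because their bond order differs, which is harmless here. Longer bonds may also flicker across the viewer's cutoff, but that exercises the very behavior being tested.

The protocol is very likely to deliver ample detachment as written. Use B of about 22 eV, refined by that one-dimensional solve with the values in the actual parameter file, and go ahead.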